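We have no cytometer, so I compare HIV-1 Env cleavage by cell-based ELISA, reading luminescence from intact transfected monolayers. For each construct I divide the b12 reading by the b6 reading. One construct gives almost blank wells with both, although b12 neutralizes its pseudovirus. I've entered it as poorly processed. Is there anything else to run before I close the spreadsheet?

Cleaved, plentiful Env can show almost no binding to a CD4-binding-site antibody that neutralizes it. Both your antibodies target that site, so shielding could make their ratio meaningless on any instrument.

Measure expression in parallel wells with 2G12 and PGT121. After subtracting mock wells, divide PGT151 and b6 readings separately by a marker that binds. Compare these with cleaved and uncleaved controls normalized identically. Keep the construct if PGT151 is strong and b6 weak, regardless of b12. Few Envs have been examined this way, so confirm by blotting surface Env.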